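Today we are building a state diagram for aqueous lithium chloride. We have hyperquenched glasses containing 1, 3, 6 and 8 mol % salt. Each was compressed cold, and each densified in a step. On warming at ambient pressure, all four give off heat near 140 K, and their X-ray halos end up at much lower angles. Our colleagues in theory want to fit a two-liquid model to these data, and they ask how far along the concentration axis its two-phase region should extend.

You may want to include all four points. But a salt-dominated glass becomes mobile near 140 K and sheds its densification there, so mere relaxation can supply every observation on this slide. Include such a sample, and you stretch the two-phase region too far.

A composition earns its place by having two distinct glass transitions. Pressure-anneal it: warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Scan at 30 K/min just past the exotherm, avoiding crystallization. Hold at 128 K for 30 minutes, cool, and rescan. Run water and a concentrated solution for comparison.

Now, which scan matters most? The first does. A transition near 120 K, ahead of the exotherm, supports polyamorphism. If that is gone, and both scans share the concentrated solution's large step near 140 K, leave the point out. The rescan cannot decide alone, because some polyamorphic preparations also show that large step.

I would doubt our 6 and 8 mol % points. Laboratories disagree about the boundary, however, so check yours, and confirm it by looking for coexisting halos in patterns taken every 2 K.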